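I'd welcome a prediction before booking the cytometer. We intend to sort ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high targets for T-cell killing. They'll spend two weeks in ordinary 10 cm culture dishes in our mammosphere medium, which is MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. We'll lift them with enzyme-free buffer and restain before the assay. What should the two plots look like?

People often worry about trypsin clipping surface markers, but your buffer avoids that.

I would look instead at the assumption that what enriches a state also preserves it. A population can take over a culture through the death of its competitors while remaining quite capable of changing. In suspension, your medium enriches stem-like cells largely because non-stem cells die. You are now asking it to support those very cells, and to hold the others steady on plastic.

From how this model can behave, I'd expect a mixed plot from the stem-like dish, with a new CD44-low/CD24-high population and epithelial islands under the microscope. I can't predict the proportions. The non-stem dish may have almost nothing alive to plot. Your killing assay would then average over two cell types and lack its comparator. Other groups get mixed results, so keep one small dish of each in this medium to see for yourself.

Grow the actual targets attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both fractions can retain their phenotypes there for about a month. We don't know why, and the media differ in too many ways to credit serum alone. Start above 99.5% purity, and stain weekly and on assay day beside parental cells. Each fraction should remain in its original gate.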